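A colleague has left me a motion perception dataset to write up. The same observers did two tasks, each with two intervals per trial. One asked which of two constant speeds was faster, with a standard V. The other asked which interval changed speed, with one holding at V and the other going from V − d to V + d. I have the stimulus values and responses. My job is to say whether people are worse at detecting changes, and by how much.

A rushed write-up would call 2d the threshold and announce a twofold deficit in people whose sensitivity might be identical across tasks. They need never see the change, since the intervals already differ by d at the start and at the finish. Using 2d/(V − d) would be worse still, because it shrinks the denominator as well.

So my main measure has to be (v_end − V)/V. I'll first confirm that the files don't mix retinal and world speeds. Then I'll fit each person's change responses against d and their constant-speed responses against Δ, the test speed minus V, take both thresholds at 75% correct, and draw d/V alongside Δ/V. I can include 2d under its own heading, but a gap found only there won't support the claim.

What should I expect if nothing is impaired? Suppose each speed estimate has independent Gaussian noise σ, making ordinary d′ equal to Δ/(√2σ). Two final-speed estimates give d/(√2σ), so d/Δ would be 1. Four estimates, used to compare the change in each interval, give 2d/(2σ), so d/Δ would be 0.71. Even that better observer looks 1.41 times worse on the full step. I'll calculate the ratio within each person and put a confidence interval on the group value. If it sits above 1, I have a cost that scoring doesn't account for.

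My baseline needs checking too. I'll look for interleaved catch trials with matched speeds and one longer, farther-travelling interval, and run a binomial test against 50%. Picking that interval too often hints at distance judgements, and too seldom at duration judgements. If there are no such trials, I'll say so and request them.

I mustn't treat a ratio near 1 as proof that people used endpoints, as support for that account is still slight. A follow-up with base speeds varied widely between intervals would test perception of the change itself.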